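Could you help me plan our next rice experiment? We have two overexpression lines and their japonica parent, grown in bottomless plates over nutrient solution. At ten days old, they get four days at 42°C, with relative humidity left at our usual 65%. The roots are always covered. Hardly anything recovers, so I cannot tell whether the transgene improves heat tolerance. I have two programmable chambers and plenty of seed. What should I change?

Such heavy losses can arise because hot air pulls water from shoots faster than submerged roots replace it. At 65% humidity, going from 28°C to 42°C raises the vapor pressure deficit from 1.3 to 2.9 kPa, so your unchanged setting added drying stress.

Make humidity your main change. Keep one chamber at 65%, bring the other close to saturation, and put all three genotypes in each. Expect better recovery in the humid chamber, even though its leaves lose evaporative cooling.

Try durations around three and four days to get partial survival. Then run the experiment three times, swapping chambers, with about 50 seedlings per group. Replenish the solution daily and count survivors ten days after heating.

An advantage that shrinks in saturated air points to water retention. Confirm this with stomatal conductance, stomatal density, and leaf water measurements over at least 36 hours. An advantage that remains suggests further protection, such as quicker heat shock protein induction.

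The humidity effect has little testing across cultivars, so establish its size in yours, and record leaf and solution temperatures.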